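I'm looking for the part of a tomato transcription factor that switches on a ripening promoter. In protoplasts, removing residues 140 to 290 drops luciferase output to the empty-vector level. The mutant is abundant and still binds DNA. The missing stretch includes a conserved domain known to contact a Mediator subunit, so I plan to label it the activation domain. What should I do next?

Hold the label, because your deletion may have disabled an intact neighboring activator despite normal expression and DNA binding. Cover residues 140 to 290 and both flanks with gapless deletions of 10 to 25 residues. Also test truncations lacking the domain, keeping DNA binding and nuclear targeting. Score each as (mutant − vector)/(wild type − vector). If only a flanking deletion abolishes activation, and a fragment with that flank works without the domain, credit the flank. Before naming Mediator, replace each required segment with scrambled or unrelated sequence of equal length, testing each activity separately. Any activity that survives probably needs that segment for spacing.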